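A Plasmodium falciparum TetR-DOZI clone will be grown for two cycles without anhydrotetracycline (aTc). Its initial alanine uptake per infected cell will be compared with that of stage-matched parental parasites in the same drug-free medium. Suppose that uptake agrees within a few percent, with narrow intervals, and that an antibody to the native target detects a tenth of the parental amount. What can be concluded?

Model answer: A failed knockdown is the obvious worry, but the antibody shows 90% depletion.

Equal results also raise the question of whether the yardstick was already damaged, since a defect present on both sides of a comparison is invisible. This can happen when a TetR-DOZI clone on aTc serves as its own control: it may grow well and yet transport poorly.

That error requires a reference carrying the modification. Here the reference is the parent, which has no tag or regulatory cassette to impair it, so the equality can be read at face value.

Normal amounts of this protein are unnecessary for normal alanine uptake under these conditions. The remaining tenth may suffice, or the protein may be redundant or uninvolved.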